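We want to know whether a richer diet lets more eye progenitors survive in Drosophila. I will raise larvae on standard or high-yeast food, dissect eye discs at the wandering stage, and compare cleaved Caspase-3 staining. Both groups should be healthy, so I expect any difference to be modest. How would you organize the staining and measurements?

A stained disc records only those dying cells that the antibody lifts above background. Anti-cleaved Caspase-3 can do this well for induced death while missing ordinary developmental death. Your two diets could therefore look equally blank even if survival differs.

The most useful change is to try cleaved Dcp-1, which can show a band just anterior to the morphogenetic furrow in normal discs. Its edge over Caspase-3 hasn't been put into numbers, and for unknown reasons some labs see natural death there while others see almost no Dcp-1 signal. Begin with your standard-food larvae.

1. Divide sibling discs between Cell Signaling anti-cleaved Dcp-1 (Asp216) at 1:200 and anti-cleaved Caspase-3 (D175) at 1:500. Both are raised in rabbit, so they need separate discs.

2. For each antibody, include discs with death induced anterior to the furrow. These show whether staining worked, although they cannot establish sensitivity to baseline death.

3. Collect confocal stacks and make maximum projections. Outline the region anterior to the furrow, then divide its Dcp-1-positive area by its total area. Keep microscope settings and threshold constant.

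4. Check that the threshold captures the signal you can see, and that the fraction rises in the induced discs.

5. Test any baseline signal by driving reaper/hid/grim RNAi with optix-GAL4. Signal that depends on these proapoptotic genes should drop almost to zero compared with driver-only discs.

If only Dcp-1 shows a band and the knockdown confirms it, use Dcp-1 for the diet comparison, processing both groups together. If neither antibody labels normal discs despite working positive controls, you can say only that these markers detected little apoptosis. Because your question depends on how much death there is to prevent, try TUNEL in that case before drawing a conclusion about diet.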